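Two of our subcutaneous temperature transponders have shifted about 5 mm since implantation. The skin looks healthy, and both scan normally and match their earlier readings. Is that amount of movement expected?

Yes, a shift of about 5 mm is normal. Subcutaneous tissue is loose, so transponders often slide a little, particularly in the first week or two before a thin capsule forms around them. With healthy skin and unchanged readings, you can keep using both as they are.

Note their current positions and check them during routine handling, taking care not to pinch the chip when scruffing. They only need another look if you see swelling, redness or thinning skin, or if one moves far enough to rub against a limb or change its readings.

For future implants, placing the chip well beyond the entry point and pinching the track as you withdraw the needle helps it stay put.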